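When two materials register in one optical channel, the instrument credits both to whichever you meant to measure. Users testing plant flavonols against red fluorescent parasites inside macrophages can meet this problem. Some compounds add light, probably by fluorescing while retained in the cells, and the parasites seem to survive. Washing and blank subtraction may leave the excess in place.

Our confocal users face it when mapping resilin, the rubbery protein in the springs of jumping insects. Resilin fluoresces blue, but so does neighbouring cuticle, and counting everything blue tends to exaggerate it. In each case the specimen carries its own impostor.

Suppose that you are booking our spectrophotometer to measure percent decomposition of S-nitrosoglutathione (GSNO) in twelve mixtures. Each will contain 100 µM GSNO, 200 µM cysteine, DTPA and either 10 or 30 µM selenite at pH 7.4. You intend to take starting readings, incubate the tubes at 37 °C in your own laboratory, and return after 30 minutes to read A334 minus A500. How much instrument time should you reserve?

The booking depends on whether the mixtures can be left unwatched. Anything coloured that forms between two readings will be entered as starting material. GSNO is your equivalent of the parasites or resilin, while secondary products of selenite and thiol provide the surplus signal. Two short visits could thus convince you that completed reactions had stalled halfway.

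Cuticle is present from the outset, whereas these products accumulate late, which gives you an opportunity. At 10 µM selenite, A334 falls for five or six minutes as GSNO is used up, then rises to a stable level by about 13 minutes. Your A500 correction will not eliminate that rise.

Reserve a full day, allowing six hours of acquisition if you run the twelve singly. Start each reaction in our heated holder and collect a spectrum every 30 seconds for 30 minutes. From the corrected trace, report (A_start − A_min)/A_start and the time of the minimum. Label the fraction a lower bound if the trace rebounds, and check the saved spectra for disappearance of the 334 nm band.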